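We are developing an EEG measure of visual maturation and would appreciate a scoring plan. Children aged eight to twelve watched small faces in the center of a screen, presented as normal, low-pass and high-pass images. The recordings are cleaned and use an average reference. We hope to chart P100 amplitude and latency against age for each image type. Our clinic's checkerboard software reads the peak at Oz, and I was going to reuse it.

Plan to score every image type at PO7 and PO8. In adults, small central high-pass faces can reverse polarity at Oz, O1 and O2, so your software might score a rebound. Adult findings conflict and children may differ, so examine all five sites by condition and age band, keeping those that consistently peak positively. Merging conditions can disguise a reversal. Choose one window enclosing everyone's peaks, from 60 ms to beyond 140 ms as required. Accept clear positive peaks before the N170, whichever image type comes first or is largest.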